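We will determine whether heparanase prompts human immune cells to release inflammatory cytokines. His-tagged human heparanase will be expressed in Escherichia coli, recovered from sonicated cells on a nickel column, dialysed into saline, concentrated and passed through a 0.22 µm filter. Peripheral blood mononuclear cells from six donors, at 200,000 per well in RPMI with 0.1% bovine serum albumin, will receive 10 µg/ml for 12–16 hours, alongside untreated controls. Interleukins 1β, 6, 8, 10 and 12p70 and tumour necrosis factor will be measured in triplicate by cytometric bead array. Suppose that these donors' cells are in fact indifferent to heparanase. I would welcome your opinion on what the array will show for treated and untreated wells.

The material reaching the wells begins as an Escherichia coli lysate, so both the protein and its companions need following. Sonication releases abundant lipopolysaccharide from the outer membrane. The nickel column removes much of it, but some adheres to the resin and protein, and heparanase has basic patches well suited to binding it. Dialysis leaves it inside the bag because it forms large aggregates, concentration retains it, and a 0.22 µm filter removes bacteria while letting endotoxin through. No step is designed to eliminate it.

The amount needed is small. Monocytes respond to roughly 10 to 100 pg/ml, which at 10 µg/ml protein means only 1 to 10 parts per million by mass. Single-column preparations commonly carry far more, plausibly delivering nanograms per millilitre or above. Serum-free medium supplies little lipopolysaccharide-binding protein and reduces sensitivity, but is unlikely to protect against that load. In the well, endotoxin engages CD14 and TLR4 on monocytes, and 12 to 16 hours is ample for cytokines to accumulate. The beads then report those cytokines accurately, whatever induced them. Untreated wells receive neither protein nor contaminant, so they cannot distinguish the two.

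Treated wells will most likely show large increases in interleukins 6 and 8, tumour necrosis factor and interleukin 1β, with some interleukin 10, across all or nearly all donors. Interleukin 12p70 will probably remain low without interferon-γ priming. Untreated wells should be near baseline, apart from some interleukin 8. The array will thus appear to show inflammatory activity even though the cells ignore heparanase.

A valid test needs endotoxin-measured, depleted protein, preferably from mammalian cells, alongside a mock bacterial purification and a polymyxin B condition with a lipopolysaccharide control. TLR4 blockade alone would not distinguish contamination from genuine signalling by heparanase through that receptor.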